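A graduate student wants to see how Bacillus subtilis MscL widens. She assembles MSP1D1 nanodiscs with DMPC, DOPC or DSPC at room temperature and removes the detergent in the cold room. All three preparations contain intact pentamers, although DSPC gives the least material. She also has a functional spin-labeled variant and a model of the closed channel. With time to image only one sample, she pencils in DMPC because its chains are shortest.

**1. Which sample is the strongest candidate, and why?**

DSPC is the strongest. Short chains favor a flattened channel in liposomes, but that rule can reverse in discs, where E. coli MscL expands in DSPC and stays shut in the other two lipids. Too few lipids covering a fixed area may pull on the protein. Cold alone cannot explain it, because DMPC also drops below its transition during detergent removal.

**2. Should she remake it at 55 °C with extra lipid to improve recovery?**

She should scale up the cool assembly instead. Filling the discs more completely might release the proposed tension, though this has not been tested.

**3. How should she confirm her choice?**

Evidence from one channel may not transfer, so she should first record DEER distributions in each lipid. With measured P and simulated closed Q each summing to one, she calculates the overlap Σ√(PQ) and the distance Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. She images the condition with reproducibly less overlap and more distance than DOPC.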